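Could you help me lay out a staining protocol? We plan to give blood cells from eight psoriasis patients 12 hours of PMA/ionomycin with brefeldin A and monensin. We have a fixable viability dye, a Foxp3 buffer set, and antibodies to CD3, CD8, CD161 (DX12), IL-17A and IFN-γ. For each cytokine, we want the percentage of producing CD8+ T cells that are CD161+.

Most people would worry about dead cells binding antibody after so long a culture, but your viability dye lets you exclude those. I'd look instead at the fact that you are classifying cells by a label read after a harsh treatment.

When a treatment removes the signal that makes a cell countable, the affected cells drop out of the result. Inflamed macrophages, for instance, can rupture and stop contributing to a whole-well reading of mitochondrial oxidants, so a strong response looks modest.

Your cells can be missed while still alive. This stimulation sharply lowers surface CD161, apparently by internalization. A surface stain would put some responders in the negative gate, and you would credit CD161+ cells with too little of each response.

At least part of that signal is recoverable, because DX12 still binds after fixation and permeabilization with Foxp3 buffers. Apply the viability dye, surface-stain CD3 and CD8, then fix, permeabilize and block Fc receptors. Add DX12 with both cytokine antibodies in permeabilization buffer for 30 minutes at 4°C, and wash twice in that buffer. Process unstimulated cells from each patient identically, gate on permeabilized fluorescence-minus-one controls, and report the percentages as combined surface and intracellular CD161.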